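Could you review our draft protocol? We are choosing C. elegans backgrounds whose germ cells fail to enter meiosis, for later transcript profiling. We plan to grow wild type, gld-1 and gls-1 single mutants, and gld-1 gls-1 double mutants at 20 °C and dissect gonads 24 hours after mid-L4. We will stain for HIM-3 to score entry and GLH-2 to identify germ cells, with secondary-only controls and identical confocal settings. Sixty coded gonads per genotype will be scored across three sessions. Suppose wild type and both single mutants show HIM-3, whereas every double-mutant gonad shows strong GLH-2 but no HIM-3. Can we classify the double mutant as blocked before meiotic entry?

I need to work out whether missing HIM-3 means missing meiosis in this particular genotype. A technical failure seems unlikely. Strong GLH-2 shows that germ cells are present and accessible to antibody, while the other genotypes show that the HIM-3 stain works. Sixty coded gonads across three sessions dispose of sampling and scorer bias. A modest developmental delay is also a poor explanation, since entry normally begins well before mid-L4.

A real block is plausible. GLD-1 promotes entry in parallel with a pathway involving GLD-2 and GLD-3, and GLS-1 works with the related GLD-4 polymerase and binds GLD-3. Redundancy could produce exactly this pattern in the single and double mutants.

But I have to consider what else these mutations do. GLD-1 is a translational regulator with many germline targets, and GLS-1 supports cytoplasmic polyadenylation. Removing both could prevent HIM-3 from accumulating even in cells that have begun meiosis. I don't know that they control HIM-3 this way, but the positive single mutants cannot exclude it, because the same redundancy could apply to expression of the marker. GLH-2 doesn't help, as it is present in both mitotic and meiotic germ cells. Nor is HIM-3 required for entry itself: cells lacking this axis protein enter prophase and then fail in pairing and synapsis.

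So the proposed result fits both a block before entry and entry without HIM-3. Those would give different transcript profiles, and even a tumorous appearance would not separate them, since gld-1 germ cells can enter meiosis and return to mitosis.

I would not classify the double mutant yet, because the risk of profiling mislabeled meiotic cells is real. I would first stain for an independent entry marker, SUN-1 phosphorylated at serine 8, read alongside DAPI morphology along the whole gonad to distinguish prophase nuclei from dividing ones. I would accept the block only if that also shows no entry.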